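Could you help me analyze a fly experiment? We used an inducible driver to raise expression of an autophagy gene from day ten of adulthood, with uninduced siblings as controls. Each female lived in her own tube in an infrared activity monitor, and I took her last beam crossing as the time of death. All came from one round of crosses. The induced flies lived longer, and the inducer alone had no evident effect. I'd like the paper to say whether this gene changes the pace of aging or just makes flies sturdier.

Set up fresh crosses now, with new parents and another batch of food, because that sentence needs an independent cohort. It is tempting to fit the Gompertz hazard, a·exp(bt), and name whichever parameter changes significantly. But a convincing slope effect can fade in the next cohort while the survival benefit stays the same. Precise death times cannot tell you how cohorts differ.

While the new flies develop, prepare Kaplan–Meier curves and a Cox hazard ratio as your main result.

Next, set day ten as time zero in both groups, keeping only flies alive then. Load flexsurv in R and run `flexsurvreg(Surv(t, event) ~ induced, anc = list(shape = ~induced), data = flies, dist = "gompertz")`. The rate is a and the shape is b. Tabulate a beside the doubling time, ln(2)/b, with intervals, as a description of these flies.

Then see how easily those values move. Draw the fitted curves over the observed ones. Refit among flies surviving past an early time t0, using `Surv(t0, t, event)`, and again with the oldest flies censored. For a given benefit, extra early deaths among induced flies push a up and b down, so opposite shifts may be compensation with no biological trade-off behind them.

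When the repeat finishes, fit it on its own. With Δb as the induced minus control slope, compute z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and treat the log baseline effects the same way. A magnitude above about two signals disagreement, but a smaller one does not prove agreement. Look for similar direction and size, and require narrow intervals around zero before calling either parameter unaffected.

If you submit sooner, say that induction extended survival and that its effect on the pace of aging needs replication. This advice rests on limited mouse evidence and the checks are unvalidated, so your repeats are the real test for flies.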